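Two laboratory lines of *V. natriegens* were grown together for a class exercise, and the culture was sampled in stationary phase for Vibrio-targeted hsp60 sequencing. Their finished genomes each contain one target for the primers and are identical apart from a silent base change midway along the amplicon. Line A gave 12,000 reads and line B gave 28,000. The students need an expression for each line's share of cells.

Applying a species correction by reflex would introduce an error here, as following the path from cells to reads shows.

Let line i make up a fraction p_i of cells. Each cell yields reads with a relative efficiency e_i, which combines DNA recovery, target copies and amplification. The expected read share is r_i = p_i e_i / Σ(p_j e_j). Solving for cell share gives p_i = (r_i/e_i) / Σ(r_j/e_j).

Reads therefore mislead when efficiencies differ. In mixed-species samples, *V. vulnificus* and *V. cholerae* tend to be overrepresented, possibly because they have hsp60 on both chromosomes and because of primer affinity. Such samples need efficiencies measured from counted-cell mixtures.

These two lines differ only at one silent position away from the primers. They have the same cell envelope, target number, primer sites and amplicon length, so e_A and e_B are effectively equal. The common factor cancels, leaving p_i = r_i.

The usual proportion is correct. Line A makes up 12,000/40,000, or 30%, of the cells, and line B makes up 70%.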